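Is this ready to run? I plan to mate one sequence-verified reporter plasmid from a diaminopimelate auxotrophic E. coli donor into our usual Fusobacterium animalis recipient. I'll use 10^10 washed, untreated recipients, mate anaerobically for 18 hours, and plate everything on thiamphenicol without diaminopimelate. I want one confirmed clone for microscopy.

Donor carryover is the common concern, but your plates lack the supplement it needs.

You are accepting a very low transfer rate unassisted, which matters whenever the successes needed approach the number obtainable. Libraries in F. animalis lose members that way. For them, 15 minutes in 12% ethanol and a wash is worthwhile, giving about fourfold more on evidence from one strain.

Ethanol might raise your count too, but you need just one clone. At 10^-8 to 10^-7 per recipient, your input should supply 100 to 1,000, and multiplying the spares changes nothing. Run it as written, restreak a few colonies, and confirm the plasmid by PCR.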